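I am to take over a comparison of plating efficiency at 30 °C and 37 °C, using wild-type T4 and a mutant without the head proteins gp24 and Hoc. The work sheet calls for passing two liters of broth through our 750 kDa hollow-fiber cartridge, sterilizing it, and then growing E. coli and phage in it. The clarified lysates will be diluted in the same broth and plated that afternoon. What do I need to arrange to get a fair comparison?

A plaque count includes only the phage that remain infectious after whatever handling came before it. That matters for this genotype, since T4 without gp24 and Hoc loses more infectivity than other variants when it is concentrated by hollow fiber and exchanged into phosphate-buffered saline. If that were my procedure, I would compare titer × volume before and after, with wild type alongside.

But the order on the sheet settles it. The cartridge handles the broth before any phage is added. My lysates will never be pumped through the fibers or moved into saline, so it makes no difference which part of that treatment does the harm. There is no concentration step whose recovery I could measure, and plain lysate is all that plating needs.

The job is therefore an ordinary one.

1. I will grow both phages on the same E. coli host in the prepared broth, then clarify the lysates in the same way.
2. I will make replicate tenfold dilution series of each lysate in broth, changing tips at each transfer.
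3. I will mix measured volumes with cells from one fresh host culture and pour soft-agar overlays. Each dilution tube will supply plates for both temperatures, so that dilution errors affect both alike.
4. I will incubate one set at 30 °C and the other at 37 °C, giving the cooler lawns enough time to show their plaques.
5. I will count plates with roughly 30 to 300 plaques and calculate titer = plaques/(mL plated × dilution), writing a millionfold dilution as 10^-6.
6. For each strain, I will divide the titer at 30 °C by the titer at 37 °C, and then compare the two ratios.

I will book both incubators and follow the sheet as written.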